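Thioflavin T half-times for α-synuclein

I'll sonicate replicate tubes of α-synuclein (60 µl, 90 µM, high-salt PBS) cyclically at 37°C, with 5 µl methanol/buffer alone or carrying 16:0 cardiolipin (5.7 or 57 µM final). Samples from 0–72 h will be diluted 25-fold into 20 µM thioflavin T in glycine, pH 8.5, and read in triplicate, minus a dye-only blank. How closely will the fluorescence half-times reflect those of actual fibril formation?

They should reflect them closely, within the limits set by your sampling interval and tube-to-tube variation.

Thioflavin T signal is roughly proportional to fibril mass under fixed reading conditions. After dilution you have at most about 3.6 µM protein with 20 µM dye, so the dye is in excess, and every sample is read in essentially the same buffer.

The dye-only blank would not remove any signal caused by cardiolipin or methanol, so it is worth asking how much they could contribute. Cardiolipin falls to about 0.23 or 2.3 µM in the reading mixture, and methanol to roughly 0.3% at most. Neither has a chromophore that fluoresces appreciably at these wavelengths. Anionic lipid can bind the dye and brighten it somewhat, but at this concentration the effect should be small beside that of micromolar fibrillar protein. The lipid is also present from time zero, so it would mainly lift the baseline. To move the half-time, its signal would have to be large and change over the same hours as aggregation, which is unlikely here.

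Fit each tube's curve with its own baseline and plateau, and take the time at which it is halfway between them. That removes both a constant background and any fixed difference in fibril brightness. Average the triplicate readings and use the separate tubes as replicates. A reproducibly shorter or longer half-time with cardiolipin then indicates faster or slower fibril formation than with vehicle.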